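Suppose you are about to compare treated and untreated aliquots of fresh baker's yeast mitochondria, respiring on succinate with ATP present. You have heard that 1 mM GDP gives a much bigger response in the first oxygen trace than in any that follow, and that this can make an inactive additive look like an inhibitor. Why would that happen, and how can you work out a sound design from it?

Each measurement comes from two slopes, one before GDP and one after. Nucleoside diphosphate kinase turns GDP and ATP into GTP and ADP, and the ADP drives phosphorylation, so oxygen uptake speeds up. Define the response as the second slope divided by the first, minus one.

Call a preparation's first response F. It varies widely but is around 1, a doubling. By the next trace the response is P, around 0.25, where it can stay for hours.

The reason for this step is unsettled. A pool of ADP bound to the kinase may be lost soon after isolation. Alternatively, some kinase activity, or its coupling to ADP import, may be lost early, although the plateau argues against steady decay. The design follows from the shape of the data in either case.

First, take n controls that include the opening trace. Their mean is [F + (n − 1)P]/n, which equals P + (F − P)/n.

Second, let an inert additive be tested later, so that its mean is P. With three controls, you would compare about 0.5 with about 0.25 and conclude that it halves the response.

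Third, try rearranging the runs. F occurs once, so whichever group receives it carries the excess. No ordering within that preparation cancels it.

Fourth, remove F from both groups, and the excess vanishes. Hence you run an untreated GDP trace first, in a clean, inhibitor-free chamber, and report it alone. Waiting is not an assured substitute, because later traces differ in apparatus use as well as stock age.

Finally, the algebra requires P to be constant. Log times since isolation, and repeat vehicle traces about 20 minutes apart until two consecutive ones agree. Interleave additive and vehicle, ending on vehicle to confirm that P held. Then take the difference between those two plateau means as the additive's effect.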